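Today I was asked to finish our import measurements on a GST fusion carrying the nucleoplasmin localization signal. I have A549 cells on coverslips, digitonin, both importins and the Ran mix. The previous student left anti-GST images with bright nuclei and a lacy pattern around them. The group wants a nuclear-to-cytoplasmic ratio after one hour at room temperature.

The lace is probably cargo caught on cytoplasmic remnants, so repeating the detergent-free recipe would underestimate import. I need 0.01% Triton X-100 present during transport. Swapping in 0.1% BSA to protect the envelope would be premature, because nuclei can tolerate this trace and even 1% BSA may clean up slightly less.

With only qualitative support, I should view Triton, 1% BSA and untreated coverslips side by side. After the hour, I want size-matched dextran excluded and detergent-free PARP staining absent, except in a 0.25% Triton control.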